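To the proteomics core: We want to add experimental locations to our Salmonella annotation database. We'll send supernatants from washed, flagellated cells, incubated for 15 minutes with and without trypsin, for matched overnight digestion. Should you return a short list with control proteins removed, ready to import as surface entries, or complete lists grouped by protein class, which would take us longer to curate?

Reply: Removing control proteins presumes that both tubes contain the same background. When a reagent acts on living cells, it may also affect which unattached molecules come out or make it through processing. Those would stay on the short list, looking just like the intended products.

In your preparation, expect this of FlgM. It is soluble and exported, yet it tends to accompany flagellin in the shaved sample while the control has little or none. We don't know why. An automatic import would give it a surface annotation that later users would take as experimentally proven.

Please take the complete lists. A trypsin-only identification cannot by itself justify a surface entry, even after both supernatants have had 20 hours of digestion. We'll group proteins as surface-anchored, secreted or cytoplasmic before comparing samples, and show ribosomal proteins and elongation factor Tu for each tube so that you can judge lysis. For FlgM and similar hits, keep the location as secreted and enter "protease-dependent recovery" in the evidence field.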